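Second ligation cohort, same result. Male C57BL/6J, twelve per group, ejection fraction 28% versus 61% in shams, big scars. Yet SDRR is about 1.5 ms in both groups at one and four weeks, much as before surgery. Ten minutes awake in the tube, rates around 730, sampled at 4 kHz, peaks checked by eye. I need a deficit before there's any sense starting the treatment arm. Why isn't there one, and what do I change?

Your best explanation is a floor effect from strain and restraint together. Restrained C57BL/6 mice run fast with little vagal tone, and your presurgical SDRR of 1.5 ms left little for infarction to reduce. The infarcts and sampling are adequate, so raise baseline variability before ligating another cohort.

1. Pilot C57BL/6 × 129 F1 hybrids, such as B6129SF1/J, which tend to have more variability to lose. This may not hold in every lab, so confirm that unoperated hybrids have severalfold higher SDRR and RMSSD than C57BL/6J in your tube. Atropine (0.5 mg/kg) plus propranolol (1 mg/kg) intraperitoneally should close that gap if it is autonomic.
2. Meanwhile, try three or four existing shams on a warm, unrestrained footpad platform with five to seven days of habituation and 15 to 30 minutes of settling. Aim for 500 to 600 bpm. Avoid anaesthesia, which also distorts HRV. If SDRR rises, record your surviving infarcted mice the same way.
3. Home cage telemetry is another option, though C57BL/6 may still show no deficit. Allow 10 to 14 days after implantation, record for 24 hours, and compare matched quiet segments, excluding ectopic beats.
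4. If you switch to hybrids, confirm a deficit against shams. Order about 2.5 males per infarcted survivor needed, since the 129 background is prone to ventricular rupture.

Hold the treatment arm until one approach shows a difference, and size it conservatively from that. Report RMSSD and heart rate alongside SDRR. If groups still overlap, use baroreflex sensitivity or heart rate responses to atropine and propranolol, or make ventricular remodelling the primary endpoint if that suits the treatment.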